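Dear student,

Observing something alive often means treating it, controls included. Plant scientists follow photosynthesis with intense flashes. In cold, brightly lit Arabidopsis, flashing more often than hourly can itself depress photosynthesis, possibly by overloading electron carriers. Since every plant is measured, the cold takes the blame. Keep that in mind for your project.

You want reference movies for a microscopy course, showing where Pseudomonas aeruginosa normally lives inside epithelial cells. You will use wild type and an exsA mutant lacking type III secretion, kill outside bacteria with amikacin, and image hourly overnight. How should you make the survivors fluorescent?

The tempting answer is to induce GFP with arabinose in both strains. Like the flashes, though, induction acts on your subject. In bacteria carrying the inducible plasmid it can reduce secretion and cytoplasmic spread, by an unknown mechanism. The mutant remains in vacuoles anyway, so your class would see two misleadingly similar strains.

Flashes can be spaced out, but less arabinose is no established cure. Put GFP under a type III secretion promoter in wild type. Reserve the inducible plasmid for the mutant, which cannot activate that promoter, adding 1% arabinose 30 to 45 minutes after amikacin. In your captions, explain that wild-type bacteria with secretion switched off are invisible, so the vacuolar population is underrepresented.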